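A reusable glucose electrode should give the same signal for the same sample. One built from platinum and nickel instead drifts downward, possibly because the sugar's oxidation product remains attached to the nickel. A minute at a mildly negative voltage between scans reduces the drift.

A flow reactor for grafting films onto graphite can also underperform. If its liquid moves too slowly, less film forms, probably because iodine from the reaction piles up and quenches the film-forming radicals. In each, the output appears to depend on how well a product is carried off.

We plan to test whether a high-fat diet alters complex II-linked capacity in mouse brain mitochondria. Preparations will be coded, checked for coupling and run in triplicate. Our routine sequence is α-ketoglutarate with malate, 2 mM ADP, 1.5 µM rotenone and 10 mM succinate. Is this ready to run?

The rate of interest comes last, in a mixture that has been reacting throughout. Products with no exit can restrain such a rate, and do so very reproducibly. Here oxaloacetate probably restrains complex II, as the bound product may restrain nickel. Both diet groups would read low and might look identical, however good the coupling and triplicates.

The plan needs one change, because rotenone does not neutralise the starting substrates. α-Ketoglutarate favours oxaloacetate formation by aspartate aminotransferase, and it can obscure a group difference of about a fifth. The exit here must be enzymatic: glutamate drives the same reaction towards removal. Replace α-ketoglutarate with 10 mM glutamate, use 2 mM malate, and add 10 mM pyruvate with the ADP. Keep the rotenone and succinate steps, and confirm the outcome with a second glutamate protocol, adding succinate before rotenone.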